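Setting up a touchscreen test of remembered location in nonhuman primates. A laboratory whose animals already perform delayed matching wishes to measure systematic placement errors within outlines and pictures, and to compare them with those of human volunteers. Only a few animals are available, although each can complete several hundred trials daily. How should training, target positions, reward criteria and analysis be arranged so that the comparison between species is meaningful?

Give both species the same task, and measure bias on probe trials where reward doesn't depend on accuracy, since otherwise you may train away or create the errors you want to compare.

1. Train touching a visible dot, then fade it and build to delays of 1 to 3 seconds. Require a held start button so the hand cannot mark the spot, and advance at about 80% correct over three sessions.
2. Draw training targets uniformly and vary the frame's screen position, separating frame-based bias from reaching bias. Reserve the test outlines and pictures.
3. Shrink a circular reward window gradually, keeping it larger than the expected bias. Make 10 to 20% of trials probes, rewarding any touch inside the frame at the usual rate.
4. Use identical probe positions for both species, perhaps 30 per image with 20 repeats per animal, including some near edges and vertices, where human responses tend to gather. Include visible-target trials to measure motor error and hand occlusion.
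5. Test 20 to 30 humans with matched visual angle, timing and feedback, and minimal instructions. Give a few extended practice.
6. Estimate error fields for each individual, separating bias, scatter and lapses. Compare field correlations against their split-half reliabilities, and treat each animal as a replication against the human distribution.

Fitting a few prototypes can merge attracting regions and hide species differences. For finer maps, reuse each probe touch as a later target for about 20 iterations, so biases accumulate. This takes thousands of probes and may not transfer to animals, so pilot one outline. Counts depend on viewing time and smoothing, so match both.

Noisier memory alone can increase bias, so vary delay and compare at matched precision. If free placement proves untrainable, adapt their matching task to a choice between nearby locations.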